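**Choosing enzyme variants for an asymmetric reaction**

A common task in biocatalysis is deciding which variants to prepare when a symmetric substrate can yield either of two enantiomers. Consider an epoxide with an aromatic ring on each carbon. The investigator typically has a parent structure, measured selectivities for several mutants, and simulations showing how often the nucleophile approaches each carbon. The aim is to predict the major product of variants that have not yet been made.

Compare the competing transition states quantum mechanically whenever such substituents leave pose counting unvalidated. Bulky or conjugating groups on reacting atoms appear to exert their influence late, through clashes and orbital overlap absent from reactant simulations. Near-attack counts can consequently perform at chance level despite extensive sampling.

Construct a 300–350-atom cluster comprising substrate, nucleophile, catalytic residues and pocket lining, with mechanistically appropriate protonation, hydrogen caps and selected boundary atoms fixed. Optimize the reactant complex and both transition states using B3LYP-D3(BJ)/6-31G(d,p). Compute zero-point and SMD solvation corrections (dielectric constant 4) at that level, and add them to 6-311+G(2d,2p) single-point energies.

The gap ΔΔE = E(unwanted) − E(wanted) gives an enantiomeric excess of approximately tanh(ΔΔE/2RT). Good candidates combine a large positive gap with a modest barrier, and none should be excluded beforehand on counts alone.

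Errors of several kJ/mol make the predicted direction more dependable than the exact excess. Because the evidence for this procedure is limited, begin by confirming that it reproduces the parent and known variants of opposite preference.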